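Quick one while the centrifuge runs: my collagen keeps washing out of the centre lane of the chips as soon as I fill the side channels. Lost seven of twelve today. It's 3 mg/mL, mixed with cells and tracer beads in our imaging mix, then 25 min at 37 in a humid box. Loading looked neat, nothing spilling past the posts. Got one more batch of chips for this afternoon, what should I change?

My best bet is that the collagen hasn't set, and I'd suspect the imaging mix first. Check whether it contains iodixanol (OptiPrep), since even a few percent can block fibril assembly and keep neutral collagen liquid. Glycerol may hinder assembly too. This afternoon, cast with the cells and beads in ordinary medium, confirm pH 7.2 to 7.4, and allow 45 to 60 minutes at 37°C. Add the imaging mix through the side channels afterwards, checking on the first chip that the gel stays intact.

Before using any chips, warm 50 µL each of the old and new recipes in tubes, prod them at 25 and 45 minutes, and check their pH.

- If only the old recipe stays runny, the imaging mix is responsible, through an additive or its pH.
- If both set only by 45 minutes, you were filling too early.
- If neither sets, recheck the NaOH and 10x buffer, then try without beads or with another collagen bottle.
- If both are firm at 25 minutes, suspect filling pressure or poor adhesion, especially if the gel leaves as an intact plug.

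Either way, fill gently. Ease about 10 µL of warm medium into each side channel without sealing the tip in the port, then keep the reservoirs level so there is no pressure across the gel.

Try two chips first. If firm gel still slides out, coat the rest with 1 mg/mL poly-D-lysine for at least an hour, rinse well and dry fully before loading.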